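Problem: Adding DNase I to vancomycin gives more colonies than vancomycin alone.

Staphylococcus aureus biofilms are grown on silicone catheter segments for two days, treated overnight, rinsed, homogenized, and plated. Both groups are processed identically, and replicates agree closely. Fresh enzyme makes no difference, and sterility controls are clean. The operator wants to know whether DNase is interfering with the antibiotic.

Possible cause: DNase may be splitting clumps that homogenization leaves intact. One clump gives one colony, whereas its separated cells give several, so counts can rise even as survival falls. Close replicates offer no protection against this bias.

Diagnosis: Repeat with vehicle and DNase-only segments added, and count the treatment fluids and rinses as well. A rise with DNase alone points toward dispersal. Subtract the enzyme's log10 effect without vancomycin from its effect with vancomycin, and obtain a confidence interval. A negative result favors enhanced killing, provided dispersal is similar in both cases. Above all, look at the homogenates under a microscope.

Remedy: If clumping differs, wash out the vancomycin, divide samples from all four groups, and briefly digest one half with DNase. Validate this treatment yourself by showing that counts level off, particle sizes match, and an already dispersed culture loses no viability. Then compare the digested halves.

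Reporting: Without these checks, state the change in recoverable CFU and note that disaggregation could have masked killing. Claim neither antagonism nor a concealed benefit.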